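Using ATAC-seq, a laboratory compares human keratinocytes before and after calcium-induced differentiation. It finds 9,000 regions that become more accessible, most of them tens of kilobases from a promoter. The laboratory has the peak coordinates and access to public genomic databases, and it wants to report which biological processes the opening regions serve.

**1. What would a hasty analysis get wrong?**

It would miss real processes. Giving every region to its closest gene overlooks targets beyond intervening genes, which particularly hides chromatin organization and RNA metabolism. The quick repair, retaining only regions with documented targets, loses sensitivity because many real connections have never been cataloged. Both problems apply to accessibility peaks as they do to binding peaks.

**2. How should the regions be assigned and tested?**

First, give regions within 5 kb of a transcription start site to the closest gene. Second, combine DNase hypersensitive sites and CAGE enhancers from many cell types, removing the promoter windows. Leave their edges otherwise unchanged, because expansion to 1 kb is much likelier to harm than help. Third, connect each enhancer to all genes supported by direct ChIA-PET contact, CAGE expression correlation or DNase signal correlation. Merely sharing a CTCF loop is not enough.

Fourth, and most importantly, give every region still lacking a target to the gene with the closest start site. The links pay off only once this step has completed the coverage. Finally, test with Poly-Enrich, which accounts for the amount of sequence assigned to each gene.

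**3. How can the laboratory check its map?**

It can use public peaks for known transcription factors. Each factor's own GO biological processes containing 15–2,000 genes serve as positives. It should draw equally many size-matched negatives, excluding close relatives of the positives, call enrichment at FDR < 0.05, and average F1 = 2TP/(2TP + FP + FN) over ten draws. TP, FP and FN count true positives, false positives and missed positives. It then compares the map with closest-gene assignment by a paired Wilcoxon test on identical peak sets and confirms the winner on held-out factors. This score uses a proxy for regulation and rewards coverage, so it does not validate individual links.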